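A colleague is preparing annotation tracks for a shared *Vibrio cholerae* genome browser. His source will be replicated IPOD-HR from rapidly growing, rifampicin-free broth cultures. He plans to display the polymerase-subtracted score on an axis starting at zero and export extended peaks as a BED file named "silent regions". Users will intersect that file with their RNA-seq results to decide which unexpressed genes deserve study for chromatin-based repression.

This plan would pass a blind spot on to every user. Some quiet, AT-rich regions that overlap H-NS binding sites give sustained negative signal under these conditions, a pattern known from at least one strain of this species. The axis would flatten them and the BED file would omit them, leading users to dismiss good candidates, including acquired genes.

He should extend the axis below zero and call negative domains alongside positive ones. He should also load input coverage, polymerase occupancy and each replicate's unsubtracted signal. Working outward from known silenced islands, he can then approve negative intervals that are depleted in every replicate before subtraction, amply covered and poor in polymerase. Intervals that miss a criterion stay out of the annotation.

The track description should explain that approval nominates a region for study, while evidence of a bound protein must come from data such as H-NS ChIP-seq. The release should go ahead with two files, "candidate silenced, positive" and "candidate silenced, negative", both switched on by default.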